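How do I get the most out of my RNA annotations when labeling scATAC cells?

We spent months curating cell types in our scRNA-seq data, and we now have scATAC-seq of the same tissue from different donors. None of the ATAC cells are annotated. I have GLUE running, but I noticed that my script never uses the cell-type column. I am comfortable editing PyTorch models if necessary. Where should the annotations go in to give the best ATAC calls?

Best answer: They go in after training, so your script is fine. Leave both matrices as counts, let GLUE finish, and export the two embeddings. Then use scikit-learn:

`KNeighborsClassifier(n_neighbors=30).fit(rna_latent, rna_labels).predict(atac_latent)`

The edit you may be considering is a linear head on the latent layer, trained by cross-entropy on your RNA types. I would skip it. Such heads rarely help integration models transfer labels, and for GLUE the likely outcome is more mistakes, even among types present on both sides. One guess is that the head emphasizes RNA boundaries that ATAC cells cannot follow. You could therefore see beautifully separated reference clusters while your actual predictions deteriorate.

That does not rule out all supervision. It helps scDML, scJoint is designed around it, and less is known about tuned weights or other schemes. To justify changing GLUE, though, you would need independently annotated ATAC cells, a matched run without the head, and a balanced-accuracy gain beyond seed noise in donors you had not tuned on. You have no ATAC annotations to score against, so stay with the default.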